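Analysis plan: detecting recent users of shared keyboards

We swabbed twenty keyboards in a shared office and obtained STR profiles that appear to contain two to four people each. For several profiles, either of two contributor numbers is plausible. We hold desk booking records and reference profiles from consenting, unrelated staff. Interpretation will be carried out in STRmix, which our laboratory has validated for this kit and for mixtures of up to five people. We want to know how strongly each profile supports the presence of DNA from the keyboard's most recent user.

Most analysts would begin with the sub-source likelihood ratio (LR), since the question is whether a person contributed in any position. That is the right choice for this study.

The same label can mislead in MaSTR. There it has been attached to the Simple LR, which combines loci without keeping the person in one contributor position and tends to exceed 1 for non-contributors when the count is too high. MaSTR users need its Overall LR instead. Our profiles are going through STRmix, whose sub-source LR already accounts for contributor order using whole-profile results. We therefore have no reason to switch outputs or apply a correction.

1. Review the profiles and controls, and record the plausible contributor numbers before looking at staff references or bookings.
2. Interpret each mixture with the validated settings. Inspect convergence diagnostics, mixture proportions and genotype weights for agreement with the electropherogram.
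3. For N contributors, compare the most recent user plus N − 1 unknown people against N unknown people, all unrelated. Record the sub-source LR using our standard allele frequencies and coancestry value.
4. Where two counts are plausible, analyse both and show any difference in conclusion. Too low a count can exclude a real minor donor, and a steady result for the major donor does not settle the number.
5. Carry out the routine comparison with simulated non-contributors. No more than about a fraction 1/x should give an LR of x or above.
6. Run each interpretation again and look into differences beyond roughly a factor of ten. Where extract remains, reamplify trace samples, since dropout can alter their weight considerably.
7. Tabulate the sub-source LR by keyboard, with the propositions and assumed count. Describe it as evidence about whose DNA is present, since it does not establish when or how that DNA arrived.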